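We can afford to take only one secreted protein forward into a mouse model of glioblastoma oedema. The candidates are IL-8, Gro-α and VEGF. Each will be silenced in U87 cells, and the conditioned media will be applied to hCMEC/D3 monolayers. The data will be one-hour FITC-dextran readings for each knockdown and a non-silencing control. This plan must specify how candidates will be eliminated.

Each reading reflects the whole secreted mixture, including whatever target protein escapes silencing, so undiluted medium may make a real contributor look dispensable. We will therefore compare every knockdown with its control both undiluted and at 1:20, against a serum-free baseline, and report both comparisons. That dilution works for IL-8 and is an inexpensive starting guess for the other two. No candidate will be eliminated on undiluted readings alone. Any whose knockdown lowers leak at either strength will stay on the shortlist, and the rest will be retested at a dilution giving a partial control response.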